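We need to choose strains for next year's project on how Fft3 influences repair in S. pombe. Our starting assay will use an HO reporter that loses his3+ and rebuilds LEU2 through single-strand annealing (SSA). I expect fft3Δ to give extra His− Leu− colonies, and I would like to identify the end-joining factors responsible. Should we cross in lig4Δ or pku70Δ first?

Hold both crosses, since they would probably chase a pathway switch that does not exist. Expect most or all of those fft3Δ colonies to contain the SSA product despite not growing without leucine.

Isolate 10–20 representative double negatives per strain from the master plates. Sequence LEU2 and the HO site against parental and Leu+ controls, counting rebuilt LEU2 with the intervening DNA deleted as SSA. Add the corresponding proportion of all double negatives to your SSA tally. Commit to the crosses only if actual end-joining junctions are enriched in the mutant.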